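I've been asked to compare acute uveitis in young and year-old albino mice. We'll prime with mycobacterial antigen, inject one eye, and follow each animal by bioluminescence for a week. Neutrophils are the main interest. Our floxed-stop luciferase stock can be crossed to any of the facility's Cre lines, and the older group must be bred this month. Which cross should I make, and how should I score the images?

I need to think about what else will be in the picture. The reporter is inherited by every tissue, and a camera can't tell photons from my cells from those made next door. In such a measurement, a marker's reputation for specificity says little about whether its target will be visible.

The eye sits among lids, ears and snout. With S100A8-Cre, the natural pick for neutrophils, bare skin is luminous from the outset, and inflamed eyes can't reliably be distinguished in life even when almost four in five ocular leukocytes are neutrophils. Whether the skin causes that failure is unproven. Still, I could wait a year, get two flat curves, and wrongly decide that age makes no difference.

I'll make the LysM-Cre cross, accepting a general myeloid label in return for contrast in the living animal. That preference rests on little evidence, so I'll test the first adult offspring against shams and flow cytometry while their littermates age. Flow will also supply the neutrophil proportion.

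Everyone gets a baseline image, and I'll exclude mice whose ocular signal lies more than two standard deviations from the genotype mean. Background won't hold steady through the week, so I'll average three or four exposures per session and score each as (injected eye − fellow eye) / head fur flux.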